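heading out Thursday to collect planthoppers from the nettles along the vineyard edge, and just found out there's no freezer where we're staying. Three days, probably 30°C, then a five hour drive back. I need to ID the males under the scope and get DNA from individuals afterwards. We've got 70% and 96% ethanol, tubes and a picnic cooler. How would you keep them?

Put them straight into the 96% ethanol, and you won't need a freezer. The DNA will be fine for three days at 30°C plus the drive. The 70% leaves specimens more flexible but protects DNA less well in the heat, and males from 96% are still perfectly identifiable, just a little brittle.

The main risk is the ethanol being diluted by water from the insects. Aspirate them from the net, leave out leaf debris, and drop them in alive or freshly killed. Use at least ten volumes of ethanol to one of insects, which means about ten planthoppers in a 2 mL tube. Replace it that evening or the next morning, and fill the tubes nearly to the top so that sloshing doesn't break off legs and wings. Use screw caps if you have them, and put a pencil label inside each tube, since ethanol removes marker. Check that your 96% is undenatured, as some additives can interfere with DNA work.

Keep the tubes upright in a sealed bag in the cooler, in the shade and never in a parked car. Ice is a bonus if you can buy some. Once home, change the ethanol again and store them at minus 20°C, or in the fridge for a few weeks.

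Do the identification in a dish of ethanol so that they don't dry out. If a male needs clearing, remove the end of the abdomen and put only that in 10% KOH, because KOH destroys DNA. Keep the genitalia in glycerol as a voucher, under the same number as the body. Clean your forceps between individuals with bleach and then water, and let the ethanol evaporate from each body before lysis.

If you're after Hyalesthes obsoletus, take a pencil note of each nettle patch and keep its catch separate, as infection rates can vary a lot between patches. Keep the females too, since you can identify them by COI later.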